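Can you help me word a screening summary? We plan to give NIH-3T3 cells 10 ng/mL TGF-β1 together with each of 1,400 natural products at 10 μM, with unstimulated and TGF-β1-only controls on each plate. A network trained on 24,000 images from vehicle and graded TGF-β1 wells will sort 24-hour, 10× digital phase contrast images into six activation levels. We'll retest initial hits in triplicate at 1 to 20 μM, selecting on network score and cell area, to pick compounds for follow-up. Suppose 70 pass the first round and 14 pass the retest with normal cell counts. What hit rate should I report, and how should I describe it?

The wording depends on what a low network score establishes. The network has seen only vehicle and TGF-β1-treated cells, so it must assign any unfamiliar appearance to one of those six levels. Dying cells could therefore score as unactivated. Normal cell counts in your 14 compounds make gross toxicity an unlikely explanation, although they do not exclude milder stress.

A compound could also reduce spreading through adhesion or the cytoskeleton while leaving TGF-β signalling intact. Cell area would not separate these possibilities, because it comes from the same images and probably contributes to the network score. This could plausibly apply to several natural products among your hits. It would matter if you called them pathway inhibitors or antifibrotics, but it does not change how many met your morphological criteria, and sorting out mechanism is the purpose of the follow-up.

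Report a confirmed hit rate of 1.0% (14 of 1,400), alongside a primary hit rate of 5.0% (70 of 1,400) and a confirmation rate of 20% (14 of 70). You could write: "Of 1,400 natural products screened at 10 μM in TGF-β1-stimulated NIH-3T3 cells, 70 (5.0%) met the primary imaging criterion. On triplicate retesting at 1 to 20 μM, 14 (1.0% of the library) reproducibly reduced activation-associated morphology at 24 hours, as assessed by network score and cell area, without reducing cell counts, and were selected for follow-up." State the pass thresholds and the concentrations at which they were met. Call these confirmed phenotypic hits, and reserve claims about signalling or fibrosis until you have measured markers such as phospho-SMAD2/3, α-SMA or collagen.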